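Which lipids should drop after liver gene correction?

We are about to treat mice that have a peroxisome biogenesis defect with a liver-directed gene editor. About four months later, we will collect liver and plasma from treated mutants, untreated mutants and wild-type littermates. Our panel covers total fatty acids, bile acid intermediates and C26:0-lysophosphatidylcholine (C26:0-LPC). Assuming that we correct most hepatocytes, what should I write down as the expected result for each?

Best answer: Predict roughly no reduction in C26:0-LPC, in either plasma or liver, even if total hepatic C26:0 approaches normal.

It is tempting to expect everything to fall together, but these assays see different pools. Total fatty acid analysis hydrolyzes lipids and adds up their chains, so a minor species can stay high unnoticed. LPC also depends on phospholipid synthesis, remodeling, breakdown, biliary clearance and possibly supply from uncorrected tissues. Nobody knows which of these keeps it elevated.

For the other markers, work from their sources:

- Dietary phytanic and pristanic acids should normalize in liver and plasma.
- Liver-made C27 bile acid intermediates should normalize in liver.
- Very-long-chain fatty acids are made throughout the body. In plasma, expect total C26:1 to fall substantially and total C26:0 only mildly.

Judge efficacy on the responsive markers, using (untreated − treated) / (untreated − wild type) with a confidence interval. If editing, the peroxisomal protein ABCD3 and histology also show correction, high LPC does not mean failure. The evidence covers only a few months in one mouse model, so sample later too if you can.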